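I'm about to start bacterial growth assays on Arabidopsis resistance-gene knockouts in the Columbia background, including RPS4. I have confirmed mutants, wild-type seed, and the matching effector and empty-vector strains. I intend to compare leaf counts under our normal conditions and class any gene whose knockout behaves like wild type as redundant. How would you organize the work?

Grow and infect the RPS4 set near 24°C. Its knockout can be fully susceptible there yet look like wild type at 22°C, where Columbia's own SNC1 gene partly compensates. One temperature could therefore misclassify an important gene.

Test the other knockouts at both settings before declaring redundancy, measuring temperature at leaf level. Compare genotypes by protection, meaning mean log10 empty-vector count minus mean log10 effector count, and make sure wild type stays protected.

Reports from different labs disagree, so check the RPS4 shift yourself at both temperatures too.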